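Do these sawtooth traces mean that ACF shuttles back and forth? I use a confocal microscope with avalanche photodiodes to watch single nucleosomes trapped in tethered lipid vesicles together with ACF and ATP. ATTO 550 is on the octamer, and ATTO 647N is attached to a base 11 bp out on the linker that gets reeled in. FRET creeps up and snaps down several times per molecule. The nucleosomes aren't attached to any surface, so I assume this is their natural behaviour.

You can't tell yet. Even in a vesicle, that dye has to enter the tightly wrapped core, and each tooth could be an attempt that it blocked. Repeated snaps to baseline favour slippage over onward travel. Obstruction has support from just one enzyme and dye position, and labs disagree, so test your construct.

The key experiment is a native sliding gel with your exact nucleosome, an unlabelled one and an exit-labelled one. Keep linkers and conditions identical. Compare where the products run and what share of total nucleosome intensity they contain.

Also prepare vesicles with no enzyme, ACF alone, and ACF plus a non-hydrolysable analogue. Mere binding can make teeth about half as tall that reset just as often. Discard blinks and bleaches, stay within one octamer labelling class, and count only what ATP adds as hydrolysis-driven.

If your construct slides poorly, describe the resets as possible dye-induced failures and switch to an exit label, keeping the entry linker long. Normal sliding with ATP-dependent resets leaves shuttling, or passage beyond the donor, plausible.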